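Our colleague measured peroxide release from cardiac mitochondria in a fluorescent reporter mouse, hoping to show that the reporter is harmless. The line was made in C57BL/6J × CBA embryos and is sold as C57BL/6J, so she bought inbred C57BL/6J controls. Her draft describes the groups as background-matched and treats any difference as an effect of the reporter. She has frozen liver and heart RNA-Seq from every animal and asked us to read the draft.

The claim of matching needs evidence from the animals themselves. Inbred C57BL/6J lacks functional NNT, which supplies NADPH for mitochondrial peroxide removal. A line with hybrid founders may have kept intact Nnt regardless of its catalog description.

She should type every liver by PCR that distinguishes the intact and deleted alleles. Alternatively, she can search raw heart reads for exact 31-base matches to retained exon 2 and deleted exon 9, taken from a full-length transcript and checked against the deletion boundaries. Each pair counts once. Solid support for both means an intact copy is present. Absence of exon 9 is convincing only when half the exon 2 count, multiplied by the exon 9 to exon 2 ratio in comparable carriers, is well over five.

Next she should tabulate genotype by group. If it varies independently of the reporter, she can include it as a covariate. If only the reporter mice are carriers, and all of them are, she must report confounding. That pattern would not prove Nnt caused a difference. Genotyped littermates would provide a better comparison.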